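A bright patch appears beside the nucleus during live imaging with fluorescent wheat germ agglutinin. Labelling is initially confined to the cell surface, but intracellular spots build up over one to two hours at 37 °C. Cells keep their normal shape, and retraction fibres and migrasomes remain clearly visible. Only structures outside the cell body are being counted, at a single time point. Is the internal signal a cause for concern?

No, this is normal for live WGA labelling. The lectin binds surface glycoproteins and glycolipids, which the cell keeps internalising at 37 °C. Over an hour or two it collects in endosomes and the trans-Golgi region, giving the spots and the bright patch beside the nucleus. Since the cells look healthy and only external structures are counted, the internal signal does not affect the measurement.

Carry on, keeping the WGA concentration and the interval between labelling and imaging the same for every dish. WGA can itself influence migrasome formation during long incubations, so matched timing keeps comparisons fair. Staggering the labelling is the easiest way to manage this with several dishes.

Set the exposure for the fibres and migrasomes, even if the patch saturates. If counting is automated, mask the cell body before calculating the threshold, because a bright patch can raise the cutoff and hide faint migrasomes.

For a cleaner picture, label just before imaging, typically with 1 to 5 µg/mL for about 10 minutes, and acquire within the next 20 to 30 minutes. Alternatively, if timing is awkward, fix with warm 4% paraformaldehyde for 10 to 15 minutes and stain afterwards without detergent, washing gently to preserve the fibres. Neither change is needed for the present counts.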